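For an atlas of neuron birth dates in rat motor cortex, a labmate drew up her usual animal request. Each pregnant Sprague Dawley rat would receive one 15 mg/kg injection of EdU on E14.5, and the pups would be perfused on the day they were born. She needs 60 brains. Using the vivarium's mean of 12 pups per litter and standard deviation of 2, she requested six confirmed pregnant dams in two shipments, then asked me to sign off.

I approved the request as written. Untreated breeding figures can promise too many pups when pregnant rats receive more than about 25 mg/kg of EdU and go on to deliver, because toxicity develops over the following cell divisions. In that situation I would ask for a lower dose before discussing numbers.

Her single injection is 15 mg/kg. That already lies within the 10 to 25 mg/kg range, where litter size changes little and click detection readily shows labeled neurons. The vivarium's mean is thus a reasonable figure to use.

What remains is ordinary variation between mothers. With n dams, the yield she can be roughly 95% sure of reaching is 12n − 1.645 × 2 × √n. This comes to about 53 for five dams and about 64 for six, so six is the smallest order that covers 60 brains.

She can keep both her dose and her order, recording births and looking over the first stained sections as she would in any run.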